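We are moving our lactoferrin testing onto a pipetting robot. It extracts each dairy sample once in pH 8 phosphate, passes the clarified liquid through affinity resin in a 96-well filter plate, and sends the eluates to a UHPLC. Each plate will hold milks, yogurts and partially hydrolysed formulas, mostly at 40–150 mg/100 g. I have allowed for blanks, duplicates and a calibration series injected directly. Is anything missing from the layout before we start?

Reserve wells for every product spiked before extraction, alongside unspiked partners. Heparin resin in a plate faces the same difficulties as a cartridge: the food can retain lactoferrin, and metals can obstruct capture. Directly injected calibrants bypass both.

Have the software report 100 × (spiked − unspiked) / added and flag values below 90%. Many products may pass in your present buffer. Watch the hydrolysed formulas, for which some labs get nearly everything back and others roughly half. The reason has not been tested, so start with two warm extractions and see what yours do.

For flagged products, spike the finished extract too, which separates resin losses from extraction losses. Then fill a second reservoir with fresh pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. The resin should still bind in this urea. A screen with one additive per well could miss their combined effect, and leaving the mixture at pH 8 sacrifices recovery. Allow two or three extraction cycles below 100 mg/100 g.

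Support for this buffer is limited to one laboratory, so run another spiked plate before routine use.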